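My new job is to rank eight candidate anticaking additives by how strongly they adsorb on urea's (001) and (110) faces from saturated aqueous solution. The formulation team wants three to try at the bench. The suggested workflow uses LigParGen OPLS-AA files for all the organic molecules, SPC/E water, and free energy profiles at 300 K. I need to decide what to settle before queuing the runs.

The ranking only means something if the slab has real faces, so the urea model comes first. I can't treat LigParGen's version as tabulated OPLS-AA. It can let the ambient crystal lose its order at 300 K. That is only one instance, assessed visually, but it's cheap for me to check. A minimized cell or a cohesive energy won't tell me, since both can look right regardless.

The liquid matters too. LigParGen's solution can be about 10% too dense when half its mass is urea, which is close to my conditions.

I'll run bulk form I for around 10 ns at ambient conditions with generated and tabulated parameters, plus GAFF-D3, leaving each axis free. I want experimental packing, steady lengths near the measured ones, and matching averages for a and b. Models that pass get their solution density and diffusion compared with experiment.

LigParGen remains a reasonable source of candidate parameters for the additives. For urea, I'll plan on the entire tabulated OPLS-AA set, and cut slabs once it clears both checks.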